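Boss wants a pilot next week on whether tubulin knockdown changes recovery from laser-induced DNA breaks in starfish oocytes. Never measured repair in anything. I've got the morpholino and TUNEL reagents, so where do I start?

Start by showing that you can make breaks and watch them resolve, and use nocodazole for the first comparison. Oocytes store so much tubulin that a morpholino is unlikely to deplete it within a few days. Try about 3 to 10 µM nocodazole against matched DMSO, confirming microtubule loss by staining. Save the morpholino for later, with a control oligo and a western blot.

Use immature oocytes in filtered seawater at their usual temperature, since the germinal vesicle is an easy target and stays arrested. If your boss means spindle-dependent repair, mature them with 1 µM 1-methyladenine and match stages carefully.

Spend the first two days on laser dose. On a confocal, sensitise with about 1 µg/ml Hoechst 33342 and scan a fixed chromatin region at 405 nm. Choose the lowest dose giving clear TUNEL while oocytes remain healthy.

Then add drug or DMSO straight after irradiation, so initial damage matches, and fix at about 5, 60 and 180 minutes, aiming for ten oocytes each. Include unirradiated, DNase-treated and no-enzyme controls. Remove the jelly, fix in 4% paraformaldehyde and permeabilise in 0.5% Triton.

Measure background-subtracted chromatin signal with identical settings, and repeat with three females before trusting a difference. A fall over time suggests repair, provided chromosome structure is preserved. In mouse metaphase I oocytes, damaged chromosomes recovering in nocodazole become disorganised and can lose TUNEL signal while breaks persist. Starfish may differ, but if you use maturing oocytes, compare chromosome shape between the irradiated, recovered groups, and confirm any apparently better repair by comet assay. If TUNEL is too faint, try gamma-H2AX, first checking that the antibody recognises starfish.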